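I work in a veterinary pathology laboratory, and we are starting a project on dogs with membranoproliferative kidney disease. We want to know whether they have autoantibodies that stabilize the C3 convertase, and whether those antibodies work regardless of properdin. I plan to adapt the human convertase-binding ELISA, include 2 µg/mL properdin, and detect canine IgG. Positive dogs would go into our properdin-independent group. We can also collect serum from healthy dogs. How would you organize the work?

Base the groups on function with and without properdin activity. In people, some sera stabilize the convertase only when properdin is blocked, yet most of those pass an ELISA like yours. Properdin at 2 µg/mL removes only part of their binding, perhaps by competing with the antibody. Testing function in whole serum alone misses them. Dogs could turn out either way, so begin with a few ELISA-positive animals.

1. Confirm that the inhibitor Salp20 blocks canine properdin and that normal dog serum gives a usable time course in the two-step rabbit erythrocyte hemolytic assay. The settings below are for human serum and may need adjusting.
2. Mix each test serum 1:1 with normal dog serum. Assay it with and without Salp20 at 6.25 µg/mL of undiluted serum.
3. Score at 30 and 40 minutes without the inhibitor and at 50 and 60 minutes with it, relative to identically treated pooled normal serum.
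4. Set a cutoff for each condition at the healthy dog mean plus three standard deviations. Exclude outliers, since healthy dogs might carry this activity, as some people do.
5. Call a serum independent if it stabilizes in both conditions, inhibited if it does so only with Salp20, and dependent if it does so only without.
6. For support, repeat the ELISA at zero and 0.5–4 µg/mL properdin. Subtract the C3b-only signal, normalize to zero properdin, and fit a three-parameter logistic curve. Human inhibited samples lose half their binding at around 1–4 µg/mL, whereas independent ones decline more gently. That range is only a rough guide even in people, so compare with dogs you have typed by function.
7. Test purified immunoglobulin in properdin-depleted serum to confirm that antibody causes any inhibited-type activity, keeping the subtype you assigned from serum.

If even one ELISA-positive dog shows stabilization only under blockade, drop the ELISA rule and group every dog by the paired hemolytic assay.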